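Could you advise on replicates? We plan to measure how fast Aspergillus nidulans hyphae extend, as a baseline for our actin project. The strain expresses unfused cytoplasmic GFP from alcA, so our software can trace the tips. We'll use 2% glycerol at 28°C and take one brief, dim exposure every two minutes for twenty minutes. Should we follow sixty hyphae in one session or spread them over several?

Light damage is the usual fear, but about ten dim exposures make it unlikely.

The other thing I looked at is that all your cells make a reporter while supplying a supposedly normal value. A reporter that grips working machinery can shift the whole baseline. With alcA-driven Lifeact, glycerol yields enough probe to slow actin cables about sixfold, which is why that marker is turned down with 2% threonine plus 0.01% glucose.

That effect requires binding to actin, however, and your GFP has no actin-binding part. It simply fills the cytoplasm.

Keep the 2% glycerol, then, and follow twenty hyphae from an independent culture on each of three days. Hold inoculum and growth time constant, divide each tip's advance by elapsed time, and treat the culture means as your replicates.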